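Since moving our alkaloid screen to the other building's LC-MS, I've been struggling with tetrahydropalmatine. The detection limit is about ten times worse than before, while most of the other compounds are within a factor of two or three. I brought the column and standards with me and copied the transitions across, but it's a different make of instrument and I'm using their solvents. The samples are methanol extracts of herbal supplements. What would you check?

I'd retune first, because voltages and collision energies transfer poorly between makes.

1. Infuse fresh standard and optimise the source voltages and collision energy for precursor 356.2 and products 192.1 and 165.1.

2. Inject it in full scan. Ions at 354 or 352 at tetrahydropalmatine's retention time suggest oxidation in the source, which varies between instruments. Lower the spray voltage and temperature, and clean or replace the capillary. If an oxidised ion still dominates, try it as the precursor, checking that its response is stable in spiked extract. A separate 352 peak suggests palmatine in the vial, so remake the standard.

3. Try your old solvents and additives, freshly prepared. If signal to noise recovers, keep them.

4. If only extracts suffer, compare spiked extract with solvent standard, then dilute or adjust the gradient to escape suppression.

If the signal is strong but noisy, try quantifying on the other transition.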